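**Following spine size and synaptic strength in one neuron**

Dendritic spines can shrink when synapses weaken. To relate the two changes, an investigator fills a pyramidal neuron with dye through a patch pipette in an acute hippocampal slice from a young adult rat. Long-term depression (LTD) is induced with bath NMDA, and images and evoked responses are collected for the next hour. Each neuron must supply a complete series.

The exposure needs a definite end, which washing alone cannot provide. In a well-mixed chamber, the fraction of drug remaining is exp(−flow × time/volume), so 95% clearance takes three chamber volumes. Tissue clears more slowly still. Some neurons can remain depolarized for good, probably because residual NMDA keeps activating receptors that have lost their magnesium block. Omitting those neurons risks describing only the resistant ones.

Terminate induction with an antagonist. Use carbogenated artificial cerebrospinal fluid containing 1.3 mM MgCl₂ and 1 mM sodium ascorbate. Deliver 20 µM NMDA for 3 minutes, follow it without a gap with 100 µM APV for 5 minutes, and then restore drug-free solution. Prime the lines and match their delays, because premature APV can prevent LTD and late APV prolongs excitation. Time-matched controls receive only the APV step.

Neurons should fire for a few minutes and then settle near their original resting potential. This schedule comes from mouse CA1, where its protective effect has not been quantified. In rat tissue, confirm both recovery and lasting depression before beginning the imaging series.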